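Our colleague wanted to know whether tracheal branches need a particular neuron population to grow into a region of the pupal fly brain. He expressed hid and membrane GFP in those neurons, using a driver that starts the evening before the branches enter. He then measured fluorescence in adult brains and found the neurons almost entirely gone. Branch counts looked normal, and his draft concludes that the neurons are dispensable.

The conclusion is premature, because the neurons may have been present throughout branching. Hid accumulation, death and clearance can together take days. Roughly half the membrane signal may remain two days after onset, even when adult loss is nearly total, and remnants may still offer contact cues. That estimate comes from limited work on one cell type, so he should establish the timing himself.

1. He should define the branching window and compare drivers with different onsets, including one starting at least a day and a half beforehand. If he spares cells by heat-shock recombination, he must do so after they emerge but before the driver activates.

2. He should image ablated and control brains, with membrane GFP and a neuropil counterstain, at the start, middle and end of branching, and in adults. This is the essential addition, since drivers with matching adult results can leave very different amounts in pupae.

3. Using the same region and depth, he should calculate R = mean GFP / mean counterstain for each brain, then loss = 1 − mean R(ablated) / mean R(control). Controls must match in stage, because scaling to adults mixes ablation with developmental changes in expression.

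4. He should select the driver leaving the least material during branching, after checking neuropil layers and input targeting. Very early killing can prevent a region from forming.

5. He should compare branching between drivers. A stronger defect with earlier removal would suggest that lingering neurons masked it, although drivers can differ in strength as well as onset. Unchanged branching supports independence only while the neurons were largely gone.

GFP counts living cells and debris together, so distinguishing slow death from slow clearance would require soma counts or caspase staining. For now, his data show that branching is normal in flies that lack these neurons as adults.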